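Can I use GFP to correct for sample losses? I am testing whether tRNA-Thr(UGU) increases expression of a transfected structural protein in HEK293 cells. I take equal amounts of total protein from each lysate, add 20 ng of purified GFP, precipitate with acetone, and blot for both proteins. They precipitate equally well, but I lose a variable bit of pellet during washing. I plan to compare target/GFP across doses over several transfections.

Yes, that ratio works. GFP becomes a doubtful reference when the treated cells make it themselves, because extra supply of a scarce tRNA can raise even an optimized reporter with almost no matching codons. Yours goes in as a fixed amount of finished protein after lysis, so the tRNA cannot affect it. Since you also start with equal total protein, the ratio measures target per unit of lysate, corrected for pellet loss. Divide target by GFP, express each dose relative to the zero-dose sample, and average your transfections as planned.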